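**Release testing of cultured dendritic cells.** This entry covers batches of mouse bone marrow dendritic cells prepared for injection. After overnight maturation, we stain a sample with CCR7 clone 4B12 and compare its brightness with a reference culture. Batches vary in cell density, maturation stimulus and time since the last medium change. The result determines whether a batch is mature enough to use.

1. Split batch and reference samples on ice. Mature dendritic cells secrete CCL19, which can hide CCR7 from 4B12 and make good batches fail.
2. Give one half ice-cold 0.2 M acetic acid with 0.5 M NaCl to remove ligand. Mock-wash the other for comparison.
3. Neutralize immediately to limit damage, wash twice and stain identically. Recovery to the washed reference level suggests masking.

Findings differ among labs, so first check cells loaded with CCL19 on ice. Try 15–60 seconds, choosing the shortest harmless wash that restores staining.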